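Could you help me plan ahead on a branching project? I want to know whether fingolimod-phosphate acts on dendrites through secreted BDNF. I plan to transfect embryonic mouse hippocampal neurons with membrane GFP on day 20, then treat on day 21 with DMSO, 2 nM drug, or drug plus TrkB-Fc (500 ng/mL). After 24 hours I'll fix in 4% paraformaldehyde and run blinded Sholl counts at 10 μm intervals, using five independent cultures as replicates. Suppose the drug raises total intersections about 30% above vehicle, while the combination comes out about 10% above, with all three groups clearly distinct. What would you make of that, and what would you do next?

The combination removes about 20 of the drug's 30 percentage points. Without a TrkB-Fc-only group, that could reflect independent shrinkage from losing baseline BDNF. To explain the whole difference, however, the scavenger alone would have to remove roughly 15–20% of intersections in 24 hours. By day 21, established arbors are fairly stable, and BDNF withdrawal this brief is more likely to affect spines and synapses than to prune that much dendrite. A small contribution is possible, but a full offset is unlikely.

The remaining 10% is harder to assign. TrkB-Fc may not capture all BDNF released at close contacts, so the residual need not represent a second pathway. It also binds NT-4, although BDNF is much the more abundant ligand in hippocampal neurons.

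The likeliest reading is that fingolimod-phosphate increases dendritic complexity largely through an extracellular TrkB ligand, most probably BDNF. This does not yet show increased secretion, since baseline BDNF could be permissive. The next experiment should cross vehicle and drug with control Fc and TrkB-Fc, adding a higher scavenger dose to see whether the residual disappears. A BDNF-specific neutralising antibody would then confirm the ligand, and measuring BDNF release and TrkB phosphorylation would test whether the drug increases signalling.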